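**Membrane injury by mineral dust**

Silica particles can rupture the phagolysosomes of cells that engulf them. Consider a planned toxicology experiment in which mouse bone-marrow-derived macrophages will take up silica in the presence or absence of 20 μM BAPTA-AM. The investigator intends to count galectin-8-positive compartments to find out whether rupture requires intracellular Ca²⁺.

That count answers the question only if galectin-8 can still reach a ruptured compartment during treatment. In human THP-1 and iPSC-derived macrophages infected with *Mycobacterium tuberculosis*, 50 μM BAPTA-AM eliminates its recruitment, yet the phagosomes stay damaged and attract galectin-3. Whether this extends to silica, mouse cells or a 20 μM dose remains open. The following procedure is the place to start, and includes a test of the marker.

1. Prepare silica-fed cultures with BAPTA-AM, with the slower chelator EGTA-AM at a matching concentration, and with solvent alone. Add particle-free controls for each.
2. Fix the cultures at the same interval and label galectin-3 and galectin-8 together, using distinguishable fluorophores.
3. Take galectin-3 as the damage marker throughout, including in the solvent control. Count all compartments that carry it, regardless of galectin-8. This is the main safeguard against mistaking failed recruitment for an intact membrane.
4. Plot galectin-8 separately. Merging the markers would carry any suppression of galectin-8 into the damage score.
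5. Determine what percentage of galectin-3-positive compartments also carry galectin-8 in each condition. If that percentage plunges with the chelator, galectin-8 is overlooking damage in this system too.
6. Should both signals decrease, or galectin-3 be too scarce to score, turn to a direct leakage assay. Try preloading the cells with fluorescent dextran and following its release.

Changing markers has a cost. In infected human macrophages without chelator, galectin-3 marks fewer phagosomes than galectin-8 and generally appears later, so an unlabelled compartment is not necessarily intact. Stronger labelling is also not a proven sign of heavier leakage.

For the silica experiment, base the comparison on galectin-3. If it still marks the particle-containing compartments under BAPTA-AM, report that injury continues, however far the galectin-8 count falls.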